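A drug molecule lies back to front in a computer model of its receptor. Most modellers would bin that model for disagreeing with the crystal structure. Yet it can be the best at finding other active compounds, possibly because its pocket suits them better. Whenever resemblance to the familiar case is the price of admission, good but unusual candidates leave untested.

Now take a problem from water treatment.

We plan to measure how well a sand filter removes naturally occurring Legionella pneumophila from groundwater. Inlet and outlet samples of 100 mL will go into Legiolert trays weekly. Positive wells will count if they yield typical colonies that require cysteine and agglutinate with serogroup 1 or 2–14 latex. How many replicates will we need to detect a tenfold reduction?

Before calculating, look at what gets counted. The textbook phenotype is our crystal structure, and each isolate is a model that must resemble it. And it happens, we don't know why, that some groundwater L. pneumophila grow slowly and sparsely without cysteine, even after subculture, while also failing both latex tests. If those make up more of the outlet population, you'll flatter the filter, and every replicate will repeat the error.

So run a pilot in which typical colonies behaving this way stay presumptive L. pneumophila. Settle each by mip gene qPCR on the well fluid, or by duplicate MALDI mass spectrometry with at least one score above 2.00. Include the wells that either method confirms, and calculate your replicates from the variance of those counts.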